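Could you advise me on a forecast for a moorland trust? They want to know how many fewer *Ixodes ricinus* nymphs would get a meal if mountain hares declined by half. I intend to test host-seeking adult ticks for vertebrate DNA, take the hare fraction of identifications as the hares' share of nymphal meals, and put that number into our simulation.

Your input comes from adults, which have fed twice. In membrane-fed laboratory ticks of this species, some adults show larval-host DNA, so your hare fraction could include larval meals and distort the forecast. Labs differ on this, so test your assay on adults, including fresh molts, given different known blood at each stage, with controls never given the larval blood. Use the fraction as nymphal only if many show the nymphal host and none the larval. Otherwise, mark it "stage unresolved" and first try nymph counts from captured animals as your input.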